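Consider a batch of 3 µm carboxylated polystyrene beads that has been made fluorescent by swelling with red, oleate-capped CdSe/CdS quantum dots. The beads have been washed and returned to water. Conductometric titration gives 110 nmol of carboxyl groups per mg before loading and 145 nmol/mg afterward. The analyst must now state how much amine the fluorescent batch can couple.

Titration values arise from the exchange of protons, which reach groups that larger molecules cannot. Although the dots are hydrophobic, they collect at the bead surface, where they probably bind and block carboxyls. Their oleate ligands apparently add titratable groups of their own. The total can therefore rise while coupling capacity falls to about a third of that of unloaded beads. Neither titration nor the starting material supplies the answer.

Capacity must be measured on the loaded beads, using a reporter that is coupled, released and read in solution. Process replicate samples alongside unloaded beads, and include no-EDC controls and beads swollen in solvent alone.

1. Activate about 5 mg of beads for one hour with excess EDC and sulfo-NHS in MES at pH 5.
2. Transfer them to phosphate at pH 8 and react overnight with N-APPA, an amine bearing a pyridyl disulfide. Confirm that a larger dose gives no further coupling.
3. Wash out the free reporter, then cleave with about 4 mM TCEP for 45 minutes.
4. Pellet the beads, wash twice and pool the three supernatants. Read the released 2-thiopyridone at 343 nm, free of the scattering and absorbance of the beads.
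5. Calculate capacity in nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm and m is bead mass in mg.

Report the result as small-amine capacity. It is an upper limit for proteins or DNA, whose input needs separate optimization.

The expected loss rests on one non-crosslinked bead system, and the blocking mechanism is inferred, so dividing by three is only a provisional estimate. Where electron microscopy is available, use it to establish where the dots lie in the batch at hand.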